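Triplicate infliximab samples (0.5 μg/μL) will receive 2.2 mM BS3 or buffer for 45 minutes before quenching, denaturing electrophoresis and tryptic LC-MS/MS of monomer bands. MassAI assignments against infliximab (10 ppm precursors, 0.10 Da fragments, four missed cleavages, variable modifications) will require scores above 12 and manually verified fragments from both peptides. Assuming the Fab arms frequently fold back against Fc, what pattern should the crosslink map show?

BS3 joins accessible amines, mainly lysines with alpha carbons within roughly 30 Å. At about 3.3 μM antibody, the reagent is in roughly 660-fold excess, enough to sample many surface pairs. Permanent neighbours will react more readily than domains that meet intermittently.

Links between separate antibodies could imitate folding back, but dilution disfavours them, and excising the approximately 150 kDa monomer removes covalent oligomers. Another concern is that crosslinking accumulates brief encounters over 45 minutes. This prevents reading link counts as the fraction of folded molecules, but would not hide frequent contact. Finally, the paired chains have identical sequences, so the participating copy is usually ambiguous. Fab and Fc peptides nevertheless remain distinguishable.

The map should therefore show mostly local links within Fab, within Fc and around the hinge, plus a smaller, reproducible set joining light-chain or VH/CH1 residues to CH2 and possibly CH3. The most informative will connect sites far from the hinge and appear well over 30 Å long on an extended IgG model. Buffer controls should yield essentially no validated links. This pattern would support folding back, although it would not by itself establish a predominantly closed structure.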